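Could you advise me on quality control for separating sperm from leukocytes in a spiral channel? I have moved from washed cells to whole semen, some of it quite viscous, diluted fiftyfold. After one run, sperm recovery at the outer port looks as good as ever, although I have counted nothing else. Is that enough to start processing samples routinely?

No, because sperm can stay on course while viscous semen sends most leukocyte-sized particles into the same port, even at your dilution. Add fluorescent 10-µm beads to a test sample and plan four passes at your usual flow, returning only the outer output. Expect little cleanup from the first one or two. They condition the fluid, apparently by dispersing or discarding gel, so that subsequent passes can separate. Count beads every time and look for their stream returning inward. This behavior is not established across chips, so verify final purity with real leukocytes.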